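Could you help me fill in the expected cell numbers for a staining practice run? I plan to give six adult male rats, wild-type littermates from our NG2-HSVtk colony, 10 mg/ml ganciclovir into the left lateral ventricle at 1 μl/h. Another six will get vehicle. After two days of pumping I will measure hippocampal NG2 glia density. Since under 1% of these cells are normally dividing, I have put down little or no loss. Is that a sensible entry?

A division rate taken from undisturbed tissue sets no limit on how many cells can be lost once killing starts. That matters in adult male rats carrying NG2-HSVtk, where your regimen removes over 99% of hippocampal NG2 glia in two days and substantially damages neurons. Results in those transgenics differ between labs, so anyone using them should confirm depletion with their own counts.

Your animals, however, are wild type. They lack the HSVtk enzyme that turns ganciclovir into its cell-killing product. In such rats this infusion leaves NG2 glia numbers unchanged and causes no neuronal loss. Your forecast is right, and the missing transgene is the reason to give for it.

Run the two groups for two days as you intended. Stain matched hippocampal sections for NG2 and Olig2, and count only cells with both markers, since pericytes also carry NG2. Divide each count by the area examined and compare the groups on the infused side. Keep "little or no loss" in your table and prepare to count a normal population.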